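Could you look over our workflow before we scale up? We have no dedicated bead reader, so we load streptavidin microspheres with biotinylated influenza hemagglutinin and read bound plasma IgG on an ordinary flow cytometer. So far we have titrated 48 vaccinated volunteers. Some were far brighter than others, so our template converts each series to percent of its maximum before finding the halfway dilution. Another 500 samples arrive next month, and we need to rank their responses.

The detail that matters is that some volunteers were far brighter, and your template erases it. Polyclonal plasmas can plateau orders of magnitude apart on beads, and those heights can carry much of the information about antibody level. Divide a whole curve by 100 and its halfway dilution, the EC50, stays put. A dim responder can therefore outrank a bright one.

Here is what I would do.

1. Go back to the raw median intensities and draw everyone on the same axes. If the tops are widely spread, drop the percent conversion and do not fit a common maximum. If the curves reach one top and are merely shifted sideways, EC50 is fine.

2. Make sure every tube contains a separately gated bead without hemagglutinin. If yours did not, repeat a weak-to-strong selection, using eight fourfold dilutions from 1/25.

3. Subtract that bead's intensity and calculate the area under each curve. For every adjacent pair of dilutions, multiply the mean of the two net signals by the log-dilution step, then add the pieces. Use the same range for everybody.

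4. Also calculate log(hemagglutinin bead / unloaded bead) at one dilution where signals are nearly maximal and replicates agree. Try 1/100, as more concentrated plasma can be noisy or show prozone suppression. A sample near its own plateau is still informative, but if bright samples pile up at one bead or detector limit, dilute them further.

5. Titrate a positive pool on each plate to follow drift and permit calibration to a reference standard.

6. Have your pilot plasmas measured by an independent quantitative assay. Compare each readout by Spearman correlation, and look for flattening at the bright end. If one dilution matches the area's performance, use it for the next 500.

Do not skip that comparison, because the evidence comes from one laboratory's format and the cause of unequal plateaus is unsettled. Good agreement justifies ranking, without showing that fluorescence is proportional to concentration.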